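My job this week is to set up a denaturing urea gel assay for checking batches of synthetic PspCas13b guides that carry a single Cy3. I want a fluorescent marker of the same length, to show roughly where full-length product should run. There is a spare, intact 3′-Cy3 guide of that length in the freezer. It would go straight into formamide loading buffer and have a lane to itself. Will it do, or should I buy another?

I should match the marker's length to the samples, and the spare guide already matches. The labeled end would matter for live imaging with dPspCas13b in zebrafish embryos, where Cy3 on the 3′ repeat abolishes RNA labeling and belongs on the 5′ spacer instead. This aliquot only has to migrate through a denaturing gel and fluoresce. It never needs to work with the protein or find a target, so either end will do. I will heat it in loading buffer, run it beside the samples and scan for Cy3.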